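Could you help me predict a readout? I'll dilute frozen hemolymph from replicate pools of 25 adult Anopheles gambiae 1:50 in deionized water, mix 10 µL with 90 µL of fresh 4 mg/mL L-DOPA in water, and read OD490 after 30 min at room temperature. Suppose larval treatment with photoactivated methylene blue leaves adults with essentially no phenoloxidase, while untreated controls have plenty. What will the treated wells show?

We are reading dopachrome, the orange-red product of L-DOPA oxidation, so let's ask what could make it without phenoloxidase. L-DOPA does oxidize spontaneously, but that is fast mainly at alkaline pH or noticeable over many hours. We have a fresh solution in mildly acidic, unbuffered water for only 30 minutes at room temperature. As a rough estimate, that adds a few thousandths to a hundredth or two of absorbance, too little to resemble an active sample, and the same background appears in a reagent blank.

Could something else in the hemolymph supply colour? We dilute it 1:50 and then another tenfold, so pigments, metals and other oxidizing proteins end up at one five-hundredth of their original concentration. Any methylene blue surviving metamorphosis is diluted equally, and it absorbs mainly near 660 nm. Such traces should neither absorb appreciably at 490 nm nor oxidize much substrate.

We should therefore see nearly colourless treated wells, with OD490 at or just above a water-plus-L-DOPA blank and close to zero after subtracting it. The untreated controls should develop colour and read clearly higher.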